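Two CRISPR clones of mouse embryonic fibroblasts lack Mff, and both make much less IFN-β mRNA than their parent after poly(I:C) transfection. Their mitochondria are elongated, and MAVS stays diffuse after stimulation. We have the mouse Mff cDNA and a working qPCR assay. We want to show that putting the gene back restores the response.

The design follows from how the signal arises. Cytosolic RNA causes MAVS to cluster on mitochondria, which leads to IFN-β transcription. Unphosphorylated Mff supports that clustering, whereas Mff phosphorylated at the AMPK site, serine 146, favors fission. As rough bookkeeping, we can write:

Signaling-competent Mff = total Mff × (1 − fraction phosphorylated).

An ordinary blot reports only the total, and fission can return even when the fraction is high. In a drug-selected line, wild-type Mff can become so heavily phosphorylated that both checks pass while IFN-β stays near the knockout level. We must therefore keep phosphorylation low and measure it.

1. Put full-length, N-terminally FLAG-tagged Mff in pcDNA3.1, and locate the serine in that splice isoform.
2. Lipofect about 1.25 µg per well of a six-well plate and omit selection, because transient wild-type Mff does rescue.
3. Since DNA alone can induce interferon, give parental and knockout controls equal empty vector and keep unstimulated wells.
4. Allow about 24 hours for expression, adjusting with a pilot blot. Feed the cells well to avoid activating AMPK.
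5. Transfect 1 µg/mL low-molecular-weight poly(I:C) and collect RNA at about eight hours, before the parental response declines toward the knockout response.
6. Divide the phospho-Mff signal by total Mff and compare with parental cells. Two hours of 2 mM AICAR or 20 µM compound C gives high and low references.
7. Look for a ratio near the parental value, punctate MAVS, and IFN-β above the empty-vector knockout.

The same reasoning explains why S146A rescues in a stable line: its phosphorylated fraction at this site is zero. Run it beside wild type, phosphomimetic S146D and empty vector, remembering that it largely escapes metabolic control. The evidence is narrow and the reason stable expression raises phosphorylation is unknown, so step 6 is needed in both clones.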